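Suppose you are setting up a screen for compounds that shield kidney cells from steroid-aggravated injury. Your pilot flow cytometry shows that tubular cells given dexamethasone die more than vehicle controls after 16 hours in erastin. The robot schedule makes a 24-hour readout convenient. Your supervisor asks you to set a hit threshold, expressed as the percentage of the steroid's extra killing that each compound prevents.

Look at the denominator of that percentage. It assumes there will still be extra killing when the robot reads the plate. By then, the steroid wells may contain fewer dead cells than the controls. Your denominator would be negative, and helpful compounds would score as harmful. Near the crossing, you would be dividing by almost zero.

How could that happen? Dexamethasone drains glutathione, but its receptor also drives up ferritin, which stores iron. With less iron available to oxidize lipids, an early disadvantage can apparently become a later advantage.

So postpone the threshold. Hold pretreatment steady and collect plates from the first deaths until the controls are largely dead. For each replicate and hour, divide the fraction alive with steroid by the fraction alive with vehicle. Test whether treatment interacts with time, and screen where that ratio sits reliably below one. Follow ferritin and labile iron beside glutathione, since glutathione alone would give you no warning.

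We know this behavior from a single line, and the iron link is correlative. Your own time course has to decide the schedule.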